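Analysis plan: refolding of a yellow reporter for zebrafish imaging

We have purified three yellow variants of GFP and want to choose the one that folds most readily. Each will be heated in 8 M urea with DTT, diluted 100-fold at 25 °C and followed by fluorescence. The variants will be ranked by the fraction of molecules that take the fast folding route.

Purified fluorescent protein can apparently include immature molecules that refold and only then form a chromophore, even when nobody has reduced the sample. They typically supply 10–20% of recovery, at about 0.02 min⁻¹ in GFP. Counting them as slow folders would lower each fast fraction and could reorder our ranking.

We will therefore measure each variant's own maturation rate by adding 5 mM dithionite during denaturation, diluting into aerated buffer without dithionite and fitting F = A[1 − exp(−kmat·t)]. Reduced and unreduced samples will be recorded for about five maturation half-times, with undenatured protein as a bleaching control.

Unreduced traces will be fitted to three rising exponentials with free rates, keeping the third only if the data support it. If the slowest rate matches kmat within uncertainty, we will report its amplitude, A3, as maturation and rank the variants by A1/(A1 + A2), where A1 and A2 are the fast and slow folding amplitudes. A mismatch will prompt checks for aggregation or trapped intermediates. Matching rates are indirect evidence, so we will also test whether removing oxygen suppresses the phase.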